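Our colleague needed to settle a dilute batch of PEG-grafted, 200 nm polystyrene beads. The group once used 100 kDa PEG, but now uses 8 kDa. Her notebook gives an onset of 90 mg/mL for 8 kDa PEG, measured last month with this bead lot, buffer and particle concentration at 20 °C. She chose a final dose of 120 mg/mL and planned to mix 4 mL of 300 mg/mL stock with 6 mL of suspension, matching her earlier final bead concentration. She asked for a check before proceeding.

Her plan is sound, and she can proceed with the ordinary dilution calculation. Four milliliters at 300 mg/mL supplies 1,200 mg, which gives 120 mg/mL in 10 mL. That is a third above her recorded onset.

The change of polymer would matter if she were predicting a short-chain dose from the old 100 kDa value. For grafted beads, simple scaling can then fall short severalfold or more, and a rough multiplier of 40–50 is a better guide to the trial range. Her 90 mg/mL, however, was measured with 8 kDa PEG itself under the conditions she will use. She is making no conversion between chain lengths, and any effect of the grafted layer is already included. Applying a multiplier would be a mistake, and a new broad search is unnecessary.

She should mix well, keep the sample near 20 °C and look for rapid separation followed by sediment. As a routine check, she can dilute a little of the flocculated material well below 90 mg/mL and confirm that the beads redisperse.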